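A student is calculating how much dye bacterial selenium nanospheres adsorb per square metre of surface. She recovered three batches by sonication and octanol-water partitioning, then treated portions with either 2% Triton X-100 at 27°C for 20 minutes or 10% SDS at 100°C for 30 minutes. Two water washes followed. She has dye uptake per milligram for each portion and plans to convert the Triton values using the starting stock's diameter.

Separate spheres of diameter d and density ρ have area per mass 6/(ρd). Using this as accessible area assumes that they remain apart.

Their separation depends on a natural, lipid-rich cap. A composition assay counts how much cap leaves, whereas stability probably depends more on which molecules leave. That explanation is unproven, but Triton can aggregate the spheres more than boiling SDS while removing less. Nor is SDS a dependable fallback: even within one strain, diameter may hold steady or climb as cap is lost, and nobody knows why.

There are therefore two unknowns, each needing its own measurement:

1. Keep an untreated portion of every batch, and measure all portions in triplicate.
2. Pellet and resuspend the particles. Determine lipid, protein and carbohydrate per dry milligram, and calculate fraction removed = 1 − treated/untreated.
3. Measure diameter, polydispersity and zeta potential in water, and search several electron micrographs for clusters.

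Where clusters appear, report uptake per mass, since their hydrodynamic diameter does not give accessible area. Results elsewhere are mixed, so she should establish the detergent ranking on her own batches.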